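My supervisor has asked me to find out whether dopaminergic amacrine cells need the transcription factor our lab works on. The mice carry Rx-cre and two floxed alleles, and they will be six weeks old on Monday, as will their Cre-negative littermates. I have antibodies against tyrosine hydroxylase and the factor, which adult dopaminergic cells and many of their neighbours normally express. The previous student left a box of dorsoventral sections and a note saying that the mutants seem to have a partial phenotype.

Before I believe "partial", I need to know whether the cells on those slides actually lost the gene. Rx-cre can be complete in nasal retina and patchy in the rest, and a dorsoventral cut through the nerve head leaves the nasal side out. With a cell-autonomous effect, I would see roughly the real loss scaled by the recombined fraction. An absolute requirement could look exactly like that note.

So orientation comes first on Monday. I will mark each eye before taking it out and keep left and right in separate tubes, or I will not be able to identify nasal later.

Next I need a deletion map from wholemounts stained for the factor. The nasal pattern is only a qualitative observation from one colony, and ours could differ. I will outline the deleted region with the tyrosine hydroxylase channel hidden, so that missing cells cannot influence my boundaries.

Assuming nasal wins, one eye per mouse gets embedded for nasotemporal cutting, and I will keep sections at or close to the nerve head. My headline result will be nasal mutant against nasal control at the same eccentricity. Temporal counts get their own column.

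The second eye becomes a wholemount, which will matter most for such rare cells. For a common type, I could multiply retinal area by the mean density from a central and a peripheral 0.045 mm² field per quadrant. Dopaminergic cells are too sparse for that, so I will count them all and log them by quadrant, since the total includes mosaic tissue. I also need an independent marker, in case the cells have merely switched off tyrosine hydroxylase.

Then I will check every survivor for the factor. If they all have it, escape explains the leftovers. If some lack it, these cells really can persist without it. Any knock-on loss of other types needs checking in all four quadrants, because it may not track local deletion.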